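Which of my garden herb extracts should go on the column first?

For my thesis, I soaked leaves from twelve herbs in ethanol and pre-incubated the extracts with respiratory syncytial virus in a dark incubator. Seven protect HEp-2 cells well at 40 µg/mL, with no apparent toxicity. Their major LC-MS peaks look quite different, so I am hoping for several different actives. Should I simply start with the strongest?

All seven could share one minor ingredient. Pheophorbide A, formed from chlorophyll, can disable enveloped viruses at trace levels even after incubation in darkness. Just 0.1% would put 40 ng/mL in your assay.

Buy a standard, quantify the pigment by HPLC at 650 nm, and titrate it under your exact assay conditions. Labs report mixed results, so verify its potency yourself. From each extract's protection, subtract what its pigment concentration predicts, retesting at lower doses if predictions approach 100%. Start with the strong protector whose remainder is largest and clearly exceeds measurement and prediction error.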